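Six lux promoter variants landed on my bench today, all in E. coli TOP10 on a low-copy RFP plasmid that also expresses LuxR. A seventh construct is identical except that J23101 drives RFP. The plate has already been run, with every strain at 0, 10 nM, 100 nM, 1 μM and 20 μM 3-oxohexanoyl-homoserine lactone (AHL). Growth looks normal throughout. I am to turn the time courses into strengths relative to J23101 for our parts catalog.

Which J23101 wells belong in the denominator? Only the zero-dose ones do. All the others contain both LuxR and AHL, a combination that can repress J23101 while the cells grow perfectly well. Pairing by dose could flatter every variant somewhat at the lower doses and by four- or fivefold at the top.

I'll subtract the fluorescence and density backgrounds, compute S = (dF/dt)/OD, and average it across exponential phase. Each catalog entry, in Relative Promoter Units, will be S(variant at that dose)/S(J23101 at zero AHL). A footnote will say that the reference carried LuxR and received no inducer.

The dosed J23101 wells still make a useful check, since r = 1 − S(dosed)/S(undosed) gives the fraction lost. This effect has little documentation, so I want our own value. If I see a drop, I'll run J23101 without LuxR and PlacIQ with LuxR, each with and without AHL. Both should stay flat if the repression is specific. If PlacIQ falls too, I'll look for a global effect on expression.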